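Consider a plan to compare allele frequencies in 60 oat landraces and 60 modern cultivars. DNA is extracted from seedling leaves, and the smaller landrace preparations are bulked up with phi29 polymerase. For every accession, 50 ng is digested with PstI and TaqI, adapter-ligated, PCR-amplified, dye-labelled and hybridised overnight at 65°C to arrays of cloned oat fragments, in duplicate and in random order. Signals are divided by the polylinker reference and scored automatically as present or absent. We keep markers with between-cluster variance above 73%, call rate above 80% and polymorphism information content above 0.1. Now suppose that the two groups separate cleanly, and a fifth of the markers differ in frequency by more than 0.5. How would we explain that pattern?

We first need to ask what makes a marker present. Its fragment must be released by PstI, escape cutting by TaqI and amplify well enough to hybridise. PstI is blocked by cytosine methylation at its site, and most of the oat genome is heavily methylated, so digestion of native DNA samples a small, largely low-copy fraction. The score reflects methylation as well as sequence.

Could wrong calls produce the pattern? Occasional PCR failures or misclassified spots could not. Duplicates and quality filters limit them, random order spreads them across both groups, and an error rate of a few percent cannot shift a frequency by 0.5. We would need a large error that follows one group.

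The phi29 step supplies one. It copies DNA using unmethylated nucleotides, so previously protected PstI sites become cuttable in the amplified landraces while staying protected in the cultivars. Markers that were absent because of methylation can now appear. Others can fade, because internal sites are cut or because their fragments are diluted in a much more complex mixture. These changes will recur in both duplicates and give well-separated signal clusters, so our filters will tend to keep them. The polylinker reference only corrects for the amount of DNA in each spot.

Landraces and cultivars may well differ genetically, but only landraces were amplified, so we cannot tell how much of this separation is real. We should run several cultivars with and without phi29 treatment to see whether amplification moves them towards the landraces, and repeat the comparison using native DNA throughout, growing more seedlings where necessary.

As it stands, we would suspect that loss of methylation during amplification explains much of the pattern, and we could not report it as allele frequency change caused by breeding.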